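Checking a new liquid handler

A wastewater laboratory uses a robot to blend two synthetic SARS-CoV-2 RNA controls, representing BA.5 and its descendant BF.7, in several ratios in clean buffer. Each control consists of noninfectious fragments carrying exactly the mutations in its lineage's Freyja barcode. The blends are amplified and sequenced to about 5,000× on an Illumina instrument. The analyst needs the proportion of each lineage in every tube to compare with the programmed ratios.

Standard barcode deconvolution is appropriate here. A parent and its descendant become troublesome when the sampled genomes carry mutations beyond their barcodes, especially mutations shared with the other lineage. In community sewage, that mismatch can bias the split at any depth, and it calls for fitting haplotypes from a mutation-annotated tree before summing by lineage. These tubes, however, contain only the sequences that the barcodes describe. A haplotype search has no additional diversity to recover.

Align the reads, trim the primers and confirm coverage at the sites separating the two controls. Run freyja variants to obtain allele frequencies and depths, then freyja demix with the barcode version that the controls match. Bootstrap to estimate read-sampling uncertainty, and use replicate blends to capture preparation variability.

Plot the estimated BF.7 fraction against the programmed fraction. If the points depart consistently from the identity line, examine stock concentrations, dispensing volumes and unequal amplification. A hand-pipetted series from the same stocks helps isolate the robot's contribution. Agreement supports the dispensing procedure, although it does not establish accuracy for close lineages in sewage.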